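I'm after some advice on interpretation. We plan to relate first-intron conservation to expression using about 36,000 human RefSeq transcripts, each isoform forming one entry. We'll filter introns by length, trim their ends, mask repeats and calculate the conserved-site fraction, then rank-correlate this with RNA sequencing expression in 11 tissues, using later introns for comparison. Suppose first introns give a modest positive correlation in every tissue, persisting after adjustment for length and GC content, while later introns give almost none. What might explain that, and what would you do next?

Let's walk through what each step does besides its intended job. Counting isoforms separately repeats shared introns, and may repeat expression values too. That gives some genes extra weight and makes P values too small. To create the pattern, though, isoform-rich genes would need a markedly different relationship between conservation and expression, specifically in their first introns. With roughly two transcripts per gene on average, and later introns duplicated as well, we would expect some shift in the coefficient but not the disappearance of the contrast.

Length filtering, trimming and repeat masking decide which bases remain in the denominator. Short remnants give noisy fractions, which mostly weaken correlations, and the length adjustment addresses much of any systematic effect. Later introns receive the same treatment, so these steps are unlikely to manufacture the result.

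Trimming also leaves some things in place. A first intron can still contain the downstream part of a promoter or CpG island, or an alternative first exon, and GC adjustment only partly accounts for these. Promoter-proximal sequence could plausibly supply a good share of the signal. That would refine where the association comes from without making it false.

We would therefore read this as a real, modest association, most likely because more highly or broadly expressed genes carry more constrained regulatory sequence near their starts. It does not show that the introns raise expression, and the 11 tissues are not independent confirmations because their expression profiles overlap considerably. Next, we would repeat the analysis with one transcript per gene, mask all annotated exons, and bootstrap by gene to test the difference between first and later introns. We would then stratify by distance from the transcription start, CpG island status and expression breadth, and look for overlap with open chromatin and promoter or enhancer marks. Deleting a few candidate elements while preserving splicing would test causation.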